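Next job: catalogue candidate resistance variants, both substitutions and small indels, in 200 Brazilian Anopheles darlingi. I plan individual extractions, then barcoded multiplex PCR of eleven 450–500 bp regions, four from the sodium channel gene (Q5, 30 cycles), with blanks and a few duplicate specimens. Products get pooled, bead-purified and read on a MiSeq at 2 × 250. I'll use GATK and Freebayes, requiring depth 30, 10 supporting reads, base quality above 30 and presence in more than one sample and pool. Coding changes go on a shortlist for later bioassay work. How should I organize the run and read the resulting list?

Two hundred mosquitoes at eleven regions make 2,200 specimen-amplicon combinations. Roughly ten million read pairs would average several thousand for each, leaving ample room for uneven multiplex amplification. The longest products will have little or no read overlap, so reads should be aligned as pairs without requiring merging.

Could sequencing or alignment invent a three-base deletion in the sodium channel gene? Illumina errors are mostly substitutions, and Q5 slippage is rare outside repeats. Because each mosquito is barcoded before pooling, a true allele should occupy roughly half or nearly all of its reads, far above ordinary error or barcode leakage. A false deletion would have to reach enough reads to earn a diploid genotype call, then recur in separate specimens and pools. Misalignment could recur, but it generally needs a repeat or a read end, both evident on routine inspection. An in-frame deletion that passes these filters with normal allele balance therefore deserves the same confidence as a substitution.

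For the run, give each specimen a unique barcode combination, balance the pools, include blanks in each, and put duplicates in different pools. Add PhiX to offset the low sequence diversity. Trim primers, call each mosquito as a diploid, and normalize indels before comparing GATK with Freebayes. Apply the planned filters, confirm that blanks are essentially empty and duplicates agree, and score regions below depth 30 as missing.

For each coding change, report the genotype counts, allele frequency among successfully typed mosquitoes, and codon in both A. darlingi and standard reference numbering. The recurrence rule deliberately leaves out variants seen only once. Read the list as credible variants carried by these mosquitoes, with their effects on resistance still to be tested. Send changes at known resistance positions to bioassay first, followed by new substitutions and in-frame indels in conserved regions.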